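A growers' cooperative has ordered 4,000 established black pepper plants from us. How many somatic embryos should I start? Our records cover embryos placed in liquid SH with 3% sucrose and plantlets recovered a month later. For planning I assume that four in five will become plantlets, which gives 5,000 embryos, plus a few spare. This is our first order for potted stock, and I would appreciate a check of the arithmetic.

Best answer: Your calculation omits deaths during hardening. Use this formula:

Embryos needed = target ÷ (conversion fraction × survival fraction).

With sucrose, plan on losing about half the plantlets, even if you add a charcoal rooting stage, because their taproots are weak. That means 4,000 ÷ (0.8 × 0.5), or 10,000 embryos.

You can probably cut that by more than half by changing the sugar. Convert in full-strength, hormone-free liquid SH with 30 g/L glucose in place of sucrose. Practically all embryos should convert, with strong, branched taproots that carry nearly all through hardening. Supply fresh medium at 15 days, pot directly at about 30 days, and cover with moistened clear bags for another 15. Continue bulking up embryos on 10 g/L sucrose, as the glucose medium checks their multiplication.

Don't promise delivery on those expectations alone. They come from a narrow range of varieties hardened indoors, and greenhouse survival may be lower. Pilot both sugars with three or more flasks apiece, harden the plants in your own facility, and put your measured fractions into the formula.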